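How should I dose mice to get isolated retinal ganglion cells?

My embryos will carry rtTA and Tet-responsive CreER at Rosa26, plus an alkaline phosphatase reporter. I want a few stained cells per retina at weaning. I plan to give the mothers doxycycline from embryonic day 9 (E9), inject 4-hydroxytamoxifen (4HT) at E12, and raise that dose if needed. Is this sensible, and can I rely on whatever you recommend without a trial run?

Best answer: In these mice, doxycycline begun after about E5 labels few or no ganglion cells, even with plenty of 4HT. You can rely on that, so drop the E9 start. Count from the plug, begin at E2–E4, and inject once at E10–E12. Beginning by conception permits some recombination without 4HT.

The exact day and doses do need a trial, because the window is approximate, labeling depends on dose, and some regimens give nothing. Pilot several start dates, each with doxycycline-only litters, and keep one that labels sparsely while its controls stay blank.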